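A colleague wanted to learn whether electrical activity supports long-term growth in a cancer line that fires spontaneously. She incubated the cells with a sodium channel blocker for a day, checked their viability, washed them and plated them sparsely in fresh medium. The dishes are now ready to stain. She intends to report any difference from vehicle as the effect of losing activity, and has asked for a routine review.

Counts like these come from growth that takes place after the drug has gone. Excitable cells can adapt to blockade and then overshoot, so her treated dishes may really be stimulated ones. Extra colonies would not show that firing restrains growth.

She should repeat the assay with three arms: vehicle, washout, and blocker maintained until staining. Only the last, compared with vehicle, tests whether firing is needed. Since the overshoot is inferred and its duration unknown, she should also track phospho-CREB, an activity marker, before treatment, during block and repeatedly after washing.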